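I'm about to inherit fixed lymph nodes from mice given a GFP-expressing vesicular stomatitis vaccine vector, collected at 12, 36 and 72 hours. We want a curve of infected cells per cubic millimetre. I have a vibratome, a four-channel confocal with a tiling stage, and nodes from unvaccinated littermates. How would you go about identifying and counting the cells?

Your curve will compare cells infected for a few hours with cells that may have been infected for days. Whenever detectability changes with age, a count mixes the number of cells present with the proportion still showing the label. A cell that has merely gone dark gets recorded as gone.

The built-in GFP could do this to you. With a related virus, GFP-expressing rabies vaccine, reporter and nucleoprotein match in fox tonsil on day 1, but some cells full of nucleoprotein show no green from day 2 onward. The antigen probably survives in inclusions longer than soluble GFP does. I can't say that your vector does the same, but if so, your 72-hour point would be too low and the infection would seem briefer than it is.

Test this on slices from all three times. Stain for your vector's nucleoprotein in far red, add Hoechst, and threshold against the littermates and a secondary-only control. Search the tiled overviews by antigen, since searching by green would skip wholly dark foci. Then calculate, for each time, the fraction of antigen-positive cells without GFP. Lymph nodes also collect viral debris, so exclude signal confined to phagosomes or cell surfaces; if the fraction still grows, build your curve from nucleated cells with cytoplasmic antigen, and keep GFP status as a separate column.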